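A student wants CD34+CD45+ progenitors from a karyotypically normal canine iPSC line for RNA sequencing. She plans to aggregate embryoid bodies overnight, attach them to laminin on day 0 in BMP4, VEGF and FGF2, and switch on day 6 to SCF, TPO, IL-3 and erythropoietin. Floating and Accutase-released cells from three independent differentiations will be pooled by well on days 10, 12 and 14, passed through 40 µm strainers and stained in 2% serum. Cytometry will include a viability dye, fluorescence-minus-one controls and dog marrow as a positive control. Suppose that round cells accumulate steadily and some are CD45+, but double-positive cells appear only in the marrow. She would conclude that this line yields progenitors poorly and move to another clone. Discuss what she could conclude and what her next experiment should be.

I find the accumulating round cells hard to square with a line that makes progenitors poorly. If some are CD45+, the culture has made blood cells, and those presumably came from progenitors. What she has shown is that cells carrying both markers were undetectable on days 10, 12 and 14.

Could the staining have failed? Dog marrow shows that the antibodies recognise the canine antigens, while the viability dye and fluorescence-minus-one controls support the gates. Accutase could damage an epitope, and the marrow would not reveal that, but it is fairly gentle, CD45 remains detectable, and floating cells need no digestion. I doubt it explains a complete absence. Single progenitors pass easily through 40 µm strainers. Poor cytokine activity across species could reduce yield, but it would not implicate this clone, and something is evidently supporting blood production.

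Timing worries me more. CD34 appears on haemogenic endothelium and early progenitors, then falls as cells mature, whereas CD45 comes on later. Their overlap can be brief. Her first sample comes four days after switching to a mixture containing IL-3 and erythropoietin, which encourages myeloid and erythroid maturation, and nothing establishes that dog cells follow a human timetable. The CD45+ cells could be myeloid descendants and the negative round cells erythroid ones, both from a wave she never sampled. A later wave is possible, but less likely with CD45+ cells already lacking CD34. Another clone on the same schedule could easily give the same result.

I think she risks discarding a competent line, so I would keep it and make two changes. She should sample daily from about day 4 through day 10, and plate cells from those harvests in a colony assay to detect progenitors regardless of their markers. She can then sort for sequencing when double-positive cells and colony formation peak. I am confident that her present data cannot condemn the clone, and moderately confident that she is looking too late.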